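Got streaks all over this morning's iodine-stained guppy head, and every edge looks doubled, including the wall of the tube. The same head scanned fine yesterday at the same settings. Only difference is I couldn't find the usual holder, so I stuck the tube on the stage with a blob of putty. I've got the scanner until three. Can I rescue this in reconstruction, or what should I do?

I'd remount and rescan now. The tube almost certainly moved as the putty crept, and reconstruction rarely fixes that fully. A doubled tube wall means the problem goes beyond the head slipping inside.

The other candidate is a wrong centre of rotation, which is fixable in software. To tell them apart, flick between the first and last projections of a 360° scan, or compare 0° with the mirrored 180° view for a half scan. A jump after a full turn, or any change in height or tilt, means movement. Otherwise, reconstruct one slice over a range of centre offsets. If the edges become single, and stay so at the top and bottom of the head, you don't need to rescan. Give this ten minutes at most, then do the following.

1. Mount the tube rigidly. Borrow a chuck or collet, or hot glue the tube to a spare stub. If putty is all you have, use a thin layer, seat the tube right down on the stage and brace it with tape.
2. Check that the head is wedged with foam and the tube is sealed against drying.
3. Let it settle for 15 minutes, refreshing the flat field first if needed.
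4. Take two projections at the same angle five minutes apart and subtract them. Plain noise means it's steady, while outlines mean it's still moving.
5. Scan at yesterday's settings, aiming to finish by half past two so you can check a few slices before unmounting. If time is tight, reduce frame averaging, since a little noise is much better than blur.

If you can't fit in a rescan, try your software's drift correction, or reconstruct just the steadiest 180° plus the fan angle from a full rotation. That is often the later part, once the putty has settled. Either may give you usable gross anatomy, but take any measurements from yesterday's scan.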